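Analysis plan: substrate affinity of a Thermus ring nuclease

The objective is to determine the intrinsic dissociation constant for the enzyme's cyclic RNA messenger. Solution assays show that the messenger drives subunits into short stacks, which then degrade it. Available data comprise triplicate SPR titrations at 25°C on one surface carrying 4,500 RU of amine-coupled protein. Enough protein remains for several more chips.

Sensorgrams from closely packed subunits can combine true dissociation with loss of product from assembled enzyme. This can raise KD more than tenfold, without compensating stabilisation from stacking, so existing fits will be labelled apparent.

We will titrate the messenger and an HPLC-verified non-cleavable analogue on six progressively sparser surfaces, plotting 1:1 KD against immobilised RU. The primary estimate will be the messenger's low-density plateau, corroborated by a matching, density-independent analogue value. Without a plateau, we will report an upper bound. Because prior evidence covers one protein, no fixed correction will be applied.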